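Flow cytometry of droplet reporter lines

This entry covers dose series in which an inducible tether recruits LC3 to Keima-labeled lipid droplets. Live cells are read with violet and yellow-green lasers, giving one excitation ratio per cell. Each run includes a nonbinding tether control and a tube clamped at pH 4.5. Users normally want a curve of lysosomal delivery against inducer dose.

1. Image sister wells at every dose, scoring lipid-stained droplets inside tagged LAMP1 in 3D. Lipid loading can weaken acidification and flatten your curve even when the clamped tube passes.
2. Measure the fraction of enclosed droplets that are Keima-positive. Evidence for this bias is limited, so test it locally. Unless that fraction stays high, report enclosure counts and label cytometry results "acidification."
3. Assay surface LAMP1 on unpermeabilized cells, plus triglyceride in cells and serum-free medium after about six hours, because exocytosed cargo escapes both instruments.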